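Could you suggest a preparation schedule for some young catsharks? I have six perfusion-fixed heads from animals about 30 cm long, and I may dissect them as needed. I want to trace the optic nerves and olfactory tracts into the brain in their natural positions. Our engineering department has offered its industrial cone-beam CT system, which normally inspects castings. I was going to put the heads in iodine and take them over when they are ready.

Add one short operation before the iodine, which is to take the lens out of each eye. Lenses concentrate the stain and filter the softer X-rays from the beam. An industrial tube emits a broad spectrum just as a laboratory micro-CT does, so you risk false shadows exactly where your nerves run. Reference scans will not cancel them.

First, collect unstained baseline images. Then, without letting the head dry, cut a small opening at the limbus, the outer edge of the cornea. Divide the suspensory ligament and the accommodatory muscle, and lift the lens clear. Do not pull on the eye or remove its cup, because that could displace the optic nerve and brain. Leave the cranium shut, as stain will arrive by way of the neck, mouth, nostrils and skin.

Second, run one head ahead of the others. Give it 300 mL of aqueous 1% iodine plus 2% potassium iodide (w/v), on a stirrer at room temperature. Replace the bath every two days and allow about ten days.

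Third, rescan at each replacement under the same settings, with matching air and water scans. Turn each grey value g into HU = 1000 × (g − g_water)/(g_water − g_air), and register the images to baseline. Search around the orbits for leftover streaks, since support for this precaution is still observational and the bias has no measured size.

Fourth, sample lines across the olfactory bulbs, telencephalon, cerebellum and medulla, skipping the ventricles. Follow edge slope, mean brain-to-cavity difference and interquartile range. Adopt the time at which the slowest region you need is sharply bounded and well contrasted, with its range beyond the peak. A dim core suggests understaining, though myelin affects this too, and the front may overstain while you wait.

Last, report 100 × (initial width − final width)/initial width for each region. Unbuffered iodine can narrow the brain by around a sixth, which matters when describing natural positions.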